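Removing corrupted frames from a brain scan is meant to give trustworthy estimates of how regions work together. Yet head motion averaged over the remaining frames omits the worst movements, so data can look clean while results still depend on how much was removed. In general, survivors cannot testify to what a filter discarded.

**Worked case.**

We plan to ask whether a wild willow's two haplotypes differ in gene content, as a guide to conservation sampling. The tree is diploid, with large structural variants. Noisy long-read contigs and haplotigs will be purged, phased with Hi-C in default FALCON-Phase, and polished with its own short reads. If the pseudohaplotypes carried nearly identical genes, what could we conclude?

The comparison follows a step that admits material by resemblance, and such a step makes whatever remains look uniform. Unaligned haplotig ends correspond to the deleted frames, and agreement between haplotypes to the reassuring motion score. We could wrongly conclude that the tree carries little variation in gene content. Unlike corrupted frames, however, these ends are good data and should be kept.

FALCON-Phase cuts haplotigs to their aligned spans, potentially removing tens of megabases. Alter the placement script to report zero and full length for every placed haplotig, and rerun. Check with Merqury that both phases together retain nearly all the read k-mers present in the input. Finally, compare unzip-style haplotigs with the phased primary, because pseudohaplotypes borrow primary sequence wherever a haplotig is lacking.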